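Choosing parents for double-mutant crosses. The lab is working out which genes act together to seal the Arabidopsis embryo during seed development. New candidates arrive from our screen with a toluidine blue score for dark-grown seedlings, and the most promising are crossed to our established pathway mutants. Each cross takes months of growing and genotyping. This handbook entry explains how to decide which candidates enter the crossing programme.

Stain each candidate's fully expanded, immature embryos before committing it to a cross. The screen also picks up lines whose barrier fails only after germination, and crossing those could cost months and place a gene in the wrong pathway.

1. Label flowers on the day they open, so that silique ages are known. Grow wild type and a known embryo-leaky mutant alongside, to show what negative and positive results look like.
2. Set the harvest day by staining wild type across development. Choose embryos that fill the seed, remain undried and take up little dye. This is the decisive step, because normal embryos only start to seal around mid torpedo, long after their cuticle appears continuous.
3. Harvest all genotypes together and inspect their stage. A candidate that merely develops slowly could otherwise earn a cross it does not merit.
4. Extract embryos with fine forceps under a dissecting microscope, throw out damaged ones, and move the remainder in small baskets. Every extra touch risks a wound that admits dye.
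5. Dip for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20. Rinse five times in abundant tap water to clear loose stain.
6. Photograph each genotype with undyed controls, which reveal its natural colour. Note the share stained and the area affected, counting deformed embryos separately. Score many, because about half may stay pale even in a defective line.
7. Check wild type first. If it is blue, resolve staging or injury before ranking anything.
8. Give priority to candidates that leak as both embryos and seedlings, since they have direct support for an embryonic defect. Keep those that leak only as seedlings for work on the later barrier.

The embryo test is mainly visual, uses a single hydrophilic dye and has been applied to few genotypes. How often seedling scores mislead is unknown, so record both results for every candidate.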